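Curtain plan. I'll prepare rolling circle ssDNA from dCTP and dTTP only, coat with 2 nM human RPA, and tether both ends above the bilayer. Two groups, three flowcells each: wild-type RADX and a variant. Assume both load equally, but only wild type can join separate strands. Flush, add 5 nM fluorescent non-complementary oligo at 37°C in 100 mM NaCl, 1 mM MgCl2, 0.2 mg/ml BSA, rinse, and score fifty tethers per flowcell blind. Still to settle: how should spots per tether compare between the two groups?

A spot tells me that fluorescent oligo stayed at a tether through the rinse. It doesn't tell me what held it, so I need to picture the curtain with no RADX bridging at all.

Could the oligo simply pair with exposed DNA? My long strand contains only C and T, so a purine-rich probe could find partners, and any match would recur with every repeat. But this oligo is non-complementary, and a few chance base pairs won't survive rinsing at 37°C in this salt. I expect very little signal from that route.

RPA is the more serious alternative, because it has several DNA-binding domains and could conceivably hold the tether and an oligo together. To erase the difference, though, it would have to capture oligo stably enough to swamp RADX. After the flush, the remaining RPA is engaged on a pyrimidine-rich strand that it binds very well. A briefly released domain should usually rebind that adjacent strand, and its grip alone on an oligo would be weak. Free RPA could hide signal by soaking up the 5 nM probe, but the flush removes most of it.

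Oligo stuck to barriers or bilayer defects could also look like capture. The bilayer and BSA should keep that low, and it should be similar in both groups and mostly separable from spots along the suspended DNA. Without bridging, then, I'd see largely dark tethers with occasional background spots. An RPA-only flowcell would measure that floor, and I'd select tethers independently of the oligo signal so that zeros count.

I expect clearly more spots per tether with wild-type RADX, with the variant at or near background. Given equal loading, that difference supports capture of a separate strand by wild type, although the plan doesn't fix the absolute count or fold change.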